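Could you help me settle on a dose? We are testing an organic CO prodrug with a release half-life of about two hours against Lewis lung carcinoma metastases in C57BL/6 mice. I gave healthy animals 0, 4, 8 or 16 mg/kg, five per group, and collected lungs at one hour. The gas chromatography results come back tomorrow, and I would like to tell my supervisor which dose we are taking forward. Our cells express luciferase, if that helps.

Picking tomorrow's winner by lung CO could throw out a perfectly good dose. Expect a natural background near 9 pmol/mg, with enough scatter to hide a therapeutic addition. By 16 × (SD/difference)², seeing 1 pmol/mg against an SD of 1.5 takes about 36 mice per group.

Tell your supervisor that the tumors will decide. Check tolerability and carboxyhemoglobin, then take the acceptable doses into a three-week metastasis pilot, even if their lung readings look flat. Start with about six mice per group, and match each dose with its CO-depleted product so that you can attribute any benefit to CO. Test the same weekly amount as one injection and as three, side by side.

Image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment with mouse-clustered generalized estimating equations. Agree now on how much slowing matters. Advance the lowest tolerated dose that achieves it with a 95% interval for d below zero, then check histology and a downstream marker. Lung CO can guide later choices only if it proves to track response.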